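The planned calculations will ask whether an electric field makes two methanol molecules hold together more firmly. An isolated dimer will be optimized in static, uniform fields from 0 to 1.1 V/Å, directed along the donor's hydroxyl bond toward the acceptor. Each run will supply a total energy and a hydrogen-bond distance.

Report strength as D(F) = 2E_methanol(F) − E_dimer(F), optimizing the free monomer in each field with its dipole aligned. A zero-field monomer would make its own stabilization by the field look like binding. Distance alone could miss a gain, since water and linear hydrogen fluoride dimers strengthen above about 0.5 V/Å while hardly shortening. That threshold and plateau are not established for methanol, so plot distance against D. If shortening tracks binding, allow it as a proxy within this range. Otherwise, rank the fields by D alone.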